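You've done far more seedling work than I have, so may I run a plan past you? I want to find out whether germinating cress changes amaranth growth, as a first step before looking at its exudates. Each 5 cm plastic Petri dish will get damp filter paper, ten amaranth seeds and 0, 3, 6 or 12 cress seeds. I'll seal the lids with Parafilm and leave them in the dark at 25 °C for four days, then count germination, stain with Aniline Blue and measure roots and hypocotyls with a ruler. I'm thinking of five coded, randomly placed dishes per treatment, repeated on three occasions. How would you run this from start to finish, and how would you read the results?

The part I'd think about most is the seal. A dish holds roughly 4 to 5 mL of oxygen, and twelve cress seedlings could use a substantial share over four days if it were airtight. However, Parafilm and the lid joint allow some gas exchange, and roots on damp paper tolerate a fair drop in oxygen, so suffocation is unlikely to dominate. Competition for light or nutrients hardly applies to seedlings living on reserves in darkness, and adequate water will cover what the cress mucilage absorbs. You are also asking only whether cress changes growth, leaving the cause for the next experiment.

I'd run it as planned. Add the same measured volume of water to every dish, roughly 1 to 1.5 mL, so that the paper stays wet with twelve cress seeds without submerging anything. Put the amaranth in fixed, marked positions with the cress evenly interspersed, then seal and incubate the dishes flat. On day four, score radicle emergence, separate out the amaranth, stain it and gently straighten each seedling. Measure root and hypocotyl separately from their junction. Leave ungerminated seeds out of the length means, and analyse dish means against cress number, with occasion as a block.

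A graded change that recurs on all three occasions would show that germinating cress alters amaranth growth under these conditions. Read the two organs separately, since roots may shorten while hypocotyls lengthen. Changed lengths with similar germination point towards a growth effect, while reduced germination suggests that late starts may contribute. A flat response means there is no detectable effect at these densities. If you see an effect, next apply cress-conditioned water to amaranth alone, alongside a water control, to learn whether something soluble reproduces it.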